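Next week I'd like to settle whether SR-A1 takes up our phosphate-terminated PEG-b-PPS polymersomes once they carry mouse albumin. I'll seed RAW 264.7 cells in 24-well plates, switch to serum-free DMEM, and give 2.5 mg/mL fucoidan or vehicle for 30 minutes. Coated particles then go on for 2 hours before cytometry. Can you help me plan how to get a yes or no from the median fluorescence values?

What stands out is that much fucoidan on serum-free RAW 264.7 cells. It increases their uptake of bare polymersomes, including phosphate ones, for reasons still unknown. With albumin on a phosphate surface, expect an upward trend too. That cannot count as a no, because a boost could be covering blockade, though nobody has established that it does.

Double the layout to include bare phosphate particles with fucoidan and with vehicle. Wash the cells first, keep your timings at 37 °C, and subtract cell-only background from each median. Confirm viability and surface SR-A1 at this dose. Don't just dilute the fucoidan, since inhibition of coated particles in this system is absent at 0.25 and 0.025 mg/mL. Any titration needs bare particles at each step.

Against a rise in bare uptake, a fall in coated uptake would support an albumin-dependent, fucoidan-sensitive route. Flat or higher coated uptake should be reported as unresolved. Either way, try knockdown or a blocking antibody before giving a verdict on SR-A1.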